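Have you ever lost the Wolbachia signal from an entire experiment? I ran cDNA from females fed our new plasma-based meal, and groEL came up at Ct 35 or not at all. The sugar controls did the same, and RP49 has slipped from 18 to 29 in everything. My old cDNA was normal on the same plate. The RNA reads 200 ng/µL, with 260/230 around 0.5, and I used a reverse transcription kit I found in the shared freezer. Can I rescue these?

Probably, yes. RP49 fell roughly 2,000-fold too, so this looks like failed cDNA synthesis. I'd suspect the freezer kit first, then guanidine or phenol carryover, then degraded RNA.

1. Reverse transcribe one new RNA and one known good RNA with both that kit and a fresh one. Use random hexamers, since oligo(dT) largely misses bacterial transcripts. If only the fresh kit works, just remake your cDNA.
2. Include the new RNA diluted tenfold. An equal or earlier Ct means inhibition, so column clean it or reprecipitate with two 75% ethanol washes.
3. Check the RNA by Qubit and gel, because phenol inflates absorbance readings. If it's absent or badly degraded, extract from spare females or repeat the feed.

Once RP49 returns to about 18, rerun groEL with no-RT controls.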